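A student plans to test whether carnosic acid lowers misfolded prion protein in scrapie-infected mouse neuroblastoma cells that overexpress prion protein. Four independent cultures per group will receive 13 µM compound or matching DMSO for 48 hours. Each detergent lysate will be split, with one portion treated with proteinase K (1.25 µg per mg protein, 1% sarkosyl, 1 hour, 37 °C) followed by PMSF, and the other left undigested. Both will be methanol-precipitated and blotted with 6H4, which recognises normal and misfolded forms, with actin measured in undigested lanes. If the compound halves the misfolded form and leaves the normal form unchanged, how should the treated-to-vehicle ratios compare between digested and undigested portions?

The treated-to-vehicle ratio should be about 0.5 in the digested portions and higher, between 0.5 and 1, in the undigested portions.

Proteinase K removes normal prion protein and leaves the resistant core of the misfolded form, so digested lanes report the halving directly. In undigested lanes, 6H4 detects both forms, and the unchanged normal protein dilutes the effect. If a fraction f of the vehicle signal is misfolded, the actin-normalised ratio is 1 − 0.5f. For an illustrative f of 0.2, that gives 0.9, which could be hard to distinguish from no change.

The protease dose is light, so could some of the overexpressed normal protein survive? That form is very protease-sensitive, and an hour at 37 °C in sarkosyl favours its removal. Any remnant would be shared by both groups and would nudge the digested ratio upwards. Even if it made up a tenth of the vehicle's digested signal, the ratio would only become 0.55. Erasing the contrast would require digestion to fail almost completely, so the digested portions should show the clearly larger reduction.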